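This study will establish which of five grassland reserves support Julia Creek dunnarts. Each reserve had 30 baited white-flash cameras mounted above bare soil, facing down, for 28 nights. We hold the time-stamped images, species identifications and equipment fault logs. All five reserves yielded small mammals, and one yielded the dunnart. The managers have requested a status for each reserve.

Status will depend on how detectable the dunnart itself is. Records of other mammals will carry no weight, because such cameras can photograph them freely while finding this species at around a tenth of the nightly box-trap rate.

1. Because other groups report mixed results, we will check detection locally. Cameras and box traps will alternate in the occupied reserve, with camera bait removed during trapping.
2. For each method, p will be independent dunnart events divided by working trap-nights. Camera events must be ten minutes apart.
3. For each blank reserve, we will calculate the chance of at least one detection, P = 1 − (1 − p)^n, from the camera rate and its n working camera-nights.
4. We will repeat this using the count's 95% Poisson limits, and again including ambiguous images.
5. Every non-detection will be reported with P, noting that sparse or patchy populations make it optimistic.

Reserves below our chosen threshold of 95% will be classed as unresolved, with no claim of absence or scarcity, and recommended for resurvey with the better method.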